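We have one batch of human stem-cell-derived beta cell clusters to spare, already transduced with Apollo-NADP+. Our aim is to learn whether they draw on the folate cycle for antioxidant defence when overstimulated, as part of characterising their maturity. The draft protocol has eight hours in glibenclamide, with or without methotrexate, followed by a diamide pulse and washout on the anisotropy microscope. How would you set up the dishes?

The usual approach is to give both drugs together, which risks a false negative. Hours of methotrexate may suppress NAD kinase, preventing formation of the extra NADP+ that folate cycling would reduce.

Give your dishes all eight hours of glibenclamide, and split them into vehicle, final-hour methotrexate and continuous methotrexate. Score final anisotropy minus baseline. Look for incomplete recovery in the final-hour dishes alone, because half-times may well match.

That explanation remains unproven, and the schedule needs validating in human clusters, so try it on a few before committing the batch.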